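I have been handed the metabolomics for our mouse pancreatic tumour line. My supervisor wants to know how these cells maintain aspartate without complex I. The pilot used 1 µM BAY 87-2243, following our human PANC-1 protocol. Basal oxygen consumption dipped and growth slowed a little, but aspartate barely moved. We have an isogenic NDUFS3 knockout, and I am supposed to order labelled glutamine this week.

Before explaining how aspartate survives without complex I, I need to know that complex I was off. Our dose came from another model, and this compound's requirement can shift by more than tenfold. Slower growth fits partial inhibition perfectly well. I could spend the tracer budget rediscovering ordinary respiration.

I'll first titrate these cells to at least 20 µM, reading basal oxygen consumption and then adding drug, oligomycin, optimised FCCP, and rotenone/antimycin. I'll subtract the rotenone/antimycin rate from each FCCP rate and divide treated by vehicle. I want the lowest dose that leaves almost nothing. Too few lines have been characterised for me to predict it from species.

Twenty micromolar would look uncomfortably high, but the knockout can test that worry. I'll grow both genotypes for 72 hours with pyruvate and uridine, comparing each one's fold growth with its own vehicle control. If the knockout slows, the drug is hitting something else, and I'll titrate EVP 4593 instead.

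Then I'll repeat the aspartate pilot. Tracing is worthwhile if the pool still holds under full, specific blockade.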